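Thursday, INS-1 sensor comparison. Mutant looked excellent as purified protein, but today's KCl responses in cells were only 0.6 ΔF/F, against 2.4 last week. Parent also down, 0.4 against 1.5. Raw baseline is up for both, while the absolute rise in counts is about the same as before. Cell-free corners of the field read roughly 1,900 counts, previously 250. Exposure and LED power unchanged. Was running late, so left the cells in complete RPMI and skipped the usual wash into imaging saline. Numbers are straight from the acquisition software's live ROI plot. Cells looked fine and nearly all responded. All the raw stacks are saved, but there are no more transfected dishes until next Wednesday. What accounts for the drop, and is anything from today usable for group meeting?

The drop is almost certainly background from the RPMI (riboflavin and serum), which the live plot doesn't subtract. The extra 1,650 counts inflate F0 while leaving ΔF unchanged. Both sensors fell about fourfold, and the mutant's advantage held (1.5 times versus 1.6), so today should be usable.

- I'll subtract a nearby cell-free ROI frame by frame and recalculate ΔF/F for both weeks, checking for saturated pixels.
- If the values converge, I'll show them at group meeting with the medium difference noted. If not, I'll show only the within-day comparison as preliminary, since RPMI also has less calcium than typical saline.
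- Next Wednesday I'll wash into saline, imaging one field before and after to confirm.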